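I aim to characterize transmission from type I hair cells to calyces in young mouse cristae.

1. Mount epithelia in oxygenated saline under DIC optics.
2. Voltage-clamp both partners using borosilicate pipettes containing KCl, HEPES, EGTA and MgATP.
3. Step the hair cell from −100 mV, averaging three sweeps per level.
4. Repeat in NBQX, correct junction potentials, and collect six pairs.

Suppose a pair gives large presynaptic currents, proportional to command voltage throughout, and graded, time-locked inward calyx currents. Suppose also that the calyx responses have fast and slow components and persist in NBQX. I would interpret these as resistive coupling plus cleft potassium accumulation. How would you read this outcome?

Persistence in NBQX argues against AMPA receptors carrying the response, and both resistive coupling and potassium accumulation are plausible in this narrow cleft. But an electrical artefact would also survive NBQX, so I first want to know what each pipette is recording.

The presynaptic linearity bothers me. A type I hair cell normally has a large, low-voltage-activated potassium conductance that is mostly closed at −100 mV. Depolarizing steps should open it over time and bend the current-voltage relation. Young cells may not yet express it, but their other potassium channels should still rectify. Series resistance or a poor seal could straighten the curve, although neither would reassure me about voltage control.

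A lost seal is the simplest explanation for a current that is both large and wholly ohmic. Could the calyx still respond in that case? The pipette would be an open, KCl-filled tip beside its membrane, and each positive-going command would drive potassium towards it. That could give a graded, time-locked inward current with a fast onset and a slower phase as potassium builds up and calyx channels respond, all insensitive to NBQX. The pipette could thus mimic both proposed mechanisms.

I would leave transmission unclaimed and examine the individual presynaptic sweeps from this pair without leak subtraction. An intact cell should show membrane capacity transients, along with voltage-dependent activation and tail currents. If these are absent and the current-voltage line runs through the origin, I would exclude the pair as a seal failure, showing at most that the calyx responds to applied potassium.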